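A hasty reader takes a clean diagnostic to mean that a molecular ring has been classified correctly. But calculated magnetism can make an excited ring antiaromatic under one quantum method and nonaromatic under another, even when the spin diagnostic looks good. The reason is not established.

Similarly, the artificial network layer that best matches a hearing region of the brain can hold across listeners yet change with the scoring rule, since the rules weight features differently. Checks within one method miss differences between methods.

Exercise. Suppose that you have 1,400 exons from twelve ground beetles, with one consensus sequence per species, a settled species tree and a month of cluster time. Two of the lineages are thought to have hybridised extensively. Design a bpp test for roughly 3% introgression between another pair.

Solution. The design requires choices that the reported interval will treat as given, so any uncertainty they carry goes uncounted. The species list acts like the quantum method, and the list of gene-flow events like the scoring rule. One analysis could therefore announce or dismiss the event with unwarranted confidence. Chemists have a preferred, costlier method, but here even the largest analysis isn't known to be right.

For weak events and single sequences, both lists can overturn a decisive verdict. Begin with all twelve species, using two random halves of 700 loci. Add several triplets, and sets of about five that include the heavily hybridising lineages. Fit the intermediate and full sets with and without that major event. Tabulate the introgression probability, its interval and the Bayes factor. Claim introgression only if the factor stays above 100, and report conflicting verdicts as unresolved.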